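When you add a fluid-phase dye and a membrane dye together to follow endocytosis, you expect every endosome holding the fluid dye to carry the membrane dye too. In Chara australis internodal cells, many do not. After a 10 minute room-temperature pulse of 2 mM Alexa 488 hydrazide and 10 µM FM4-64 and a 20 to 30 minute chase, more than two in five Alexa-positive endosomes have no detectable FM4-64, even though FM4-64 labels considerably more structures overall. The pattern looks like cargo sorting.

To co-label endosomes, load both dyes together at those concentrations for 45 minutes on ice, then chase for about 40 minutes at room temperature. Expect more than nine in ten Alexa-positive endosomes to carry FM4-64. No cytoplasmic Alexa puncta appear on ice, and they accumulate steadily after warming. Report the share of Alexa-positive puncta carrying both dyes separately from intensity correlation, which can be only moderate even when nearly all are double-labelled.

One possible explanation for the mismatch is that the wall retains the dyes for different times, staggering their arrival at the plasma membrane and their entry into vesicles. This isn't established, and the cold protocol's longer loading and chase could improve overlap simply by making dim FM4-64 puncta detectable. Don't assume that the ice itself is essential. Nor does good overlap after chilling rule out real sorting, since cold may alter traffic.

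The improvement holds for this dye pair in the endoplasm of Chara branchlet internodes. Incomplete overlap between FM dyes and other endocytic markers also occurs outside Chara. In other walled cells or with other dye pairs, start with the same cold loading, but don't assume the same gain. Don't assume that wall-free cells or the first endocytic vesicles escape the mismatch either. The short warm pulse is still adequate for co-labelling the aggregates that form in Chara when it is followed by 30 minutes in 200 µM brefeldin A. These pool many vesicles and show little mismatch.

If your conclusion depends on single-labelled endosomes, run a 10 minute warm pulse and a 45 minute warm load alongside the cold load, keeping the wash, chase and imaging settings the same. Score both kinds of single-labelled puncta per cell to separate the effect of loading time from that of temperature.

Do not infer sorting or separate uptake routes from single-labelled endosomes after a short warm pulse alone.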